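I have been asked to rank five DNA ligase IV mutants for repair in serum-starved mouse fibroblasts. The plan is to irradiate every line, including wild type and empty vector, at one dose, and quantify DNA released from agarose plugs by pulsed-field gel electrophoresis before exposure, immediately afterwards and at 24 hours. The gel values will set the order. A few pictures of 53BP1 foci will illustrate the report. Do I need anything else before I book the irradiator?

A quick ranking read off the foci pictures could put a badly defective mutant among the mild ones. I have TDP1 in mind. In resting cells after camptothecin, H263A loses most of its foci and looks much healthier than H493R, although it is the worse of the two by neutral comet at twice the concentration. If my order depended on spots disappearing, I would run comets on the whole panel under the same treatment.

But my order comes from the gels. DNA leaves a plug because it is broken, so I already have a physical measurement, and I have it for every line, whatever its foci do. The dose is shared, and each line has its own baseline and initial damage sample. Comets would answer a question I am already answering.

I need only the usual care: equal cell numbers per plug, controls on each gel and independent repeats. The picture legend will describe 53BP1 localisation. I will book the irradiator as planned and rank the five mutants by pulsed-field gel.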